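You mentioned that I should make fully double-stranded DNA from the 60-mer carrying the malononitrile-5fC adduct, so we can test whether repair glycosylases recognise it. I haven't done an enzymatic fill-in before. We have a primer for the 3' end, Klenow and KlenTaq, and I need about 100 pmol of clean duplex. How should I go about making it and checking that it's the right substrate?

If you can, order the PAGE-purified complementary 60-mer and anneal it instead. KlenTaq can insert G as well as A opposite the malononitrile adduct, especially near neutral pH, so a fill-in is likely to give a mixture of adduct:A and adduct:G pairs, whereas labelling natural DNA would give adduct:G. Glycosylases can be very sensitive to that difference, and buying both complements lets you compare them.

Mix 120 pmol of adduct strand with 130 pmol of complement in 50 µL of 10 mM Tris, pH 7.5, and 50 mM NaCl. Heat to 90 °C for two minutes and cool slowly. This usually needs no cleanup.

If a mixture suits you, use KlenTaq for the fill-in. Anneal 200 pmol of template to 240 pmol of primer, then extend in 100 µL of its buffer with 200 µM each dNTP for 30 minutes at about 60 °C. Pilot 5 pmol first, extending longer if it stalls. Clean up on an oligo column, or by native PAGE if partial products remain.

Check for a single duplex band on native PAGE beside the single strand, and confirm full-length extension on a denaturing gel. LC-MS will show whether the adduct survived, at 48 Da above the 5fC strand, and whether a filled-in strand received A or G (16 Da heavier). For the cleavage assay, put the label on the adduct strand and include untreated 5fC:G with TDG as a positive control. Any residual 5fC could masquerade as adduct recognition.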